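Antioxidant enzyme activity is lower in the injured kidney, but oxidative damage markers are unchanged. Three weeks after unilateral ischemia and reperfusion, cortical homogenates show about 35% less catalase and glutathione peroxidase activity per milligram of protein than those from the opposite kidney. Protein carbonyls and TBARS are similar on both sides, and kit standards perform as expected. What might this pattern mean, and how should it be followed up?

The likeliest explanation is altered tissue composition. By three weeks, enzyme-rich proximal tubules have atrophied, while matrix and inflammatory cells contribute more protein. Activity per milligram can therefore fall without surviving tubules being oxidatively stressed.

Alternatively, the enzymes are downregulated but still sufficient, or damage is being missed, since TBARS is nonspecific and bulk assays dilute focal injury. The opposite kidney also compensates, so its enzymes may have risen, or damage may be elevated on both sides.

Start by staining adjacent sections for catalase, 4-hydroxynonenal and a proximal tubule marker such as LTL. Fewer tubules with normal catalase support a composition effect, whereas weaker staining in intact tubules suggests downregulation. How much the opposite kidney changes in your model is uncertain, so compare both sides with time-matched shams before calling damage unchanged.

If damage remains in question, measure F2-isoprostanes by mass spectrometry and add a harvest around 24 hours, since early oxidation products may have cleared.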